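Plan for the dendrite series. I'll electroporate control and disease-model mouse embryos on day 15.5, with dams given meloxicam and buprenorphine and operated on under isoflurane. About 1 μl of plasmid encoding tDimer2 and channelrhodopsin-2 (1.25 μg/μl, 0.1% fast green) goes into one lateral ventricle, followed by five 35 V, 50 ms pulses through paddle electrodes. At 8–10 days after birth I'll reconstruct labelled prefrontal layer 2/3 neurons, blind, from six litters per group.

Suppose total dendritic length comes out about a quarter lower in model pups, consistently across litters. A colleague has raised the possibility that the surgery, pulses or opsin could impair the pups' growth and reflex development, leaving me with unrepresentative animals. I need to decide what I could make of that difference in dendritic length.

Let's start with what we measure, which is the traceable length of tDimer2-filled dendrites in neurons born around day 15.5. Then let's suppose the model has no dendritic defect and ask what else could remove a quarter of that length.

Our colleague's candidate is the procedure. Surgery and pulses can cost some embryos, but these are ordinary electroporation settings with appropriate analgesia, and surviving pups generally grow and acquire reflexes normally. Channelrhodopsin is expressed in a small fraction of cortical neurons and is essentially inactive without strong blue light. Both groups also receive the same treatment, so any shared setback would shift both. To create our result, the procedure would have to harm model pups selectively and substantially, litter after litter. We have no reason to expect that, and routine weights and righting reflexes against unoperated pups would reveal a gross effect.

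We could also lose apparent length if model neurons were dimmer or more often cut at the section surface. However, losing a quarter would take a marked, systematic difference in filling or truncation. With the same plasmid, timing and tracing criteria, that is unlikely, and we would see it in the images.

So we can take the difference as a real model-associated reduction of about 25% in the dendritic length of these prefrontal layer 2/3 neurons at 8–10 days. The colleague's concern does not overturn it. This age alone cannot tell us whether the reduction is a delay or a lasting deficit, which would need a later time point.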